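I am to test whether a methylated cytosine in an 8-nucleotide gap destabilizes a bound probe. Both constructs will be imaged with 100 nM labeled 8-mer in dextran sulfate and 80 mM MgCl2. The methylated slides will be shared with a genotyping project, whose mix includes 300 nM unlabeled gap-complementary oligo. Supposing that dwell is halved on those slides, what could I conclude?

Only one arm of my comparison contains a rival for the site. It is tempting to think that a rival affects just the wait between visits, but it is also there during each visit, and may end it early. I could then blame the methyl group for something the oligo did.

At 100–600 nM, a complementary oligo can markedly shorten dwell in a short gap, with no toehold provided. It may invade frayed ends, although nobody has established that. Since other labs' findings vary, I need to test it here.

I will compare both constructs without competitor, then titrate matched and single-mismatch oligos separately to 600 nM, recording dwell and localizations. Competitor-driven shortening should grow with concentration and be weaker with the mismatch. I will credit methylation with destabilizing the probe only if the difference remains at zero competitor.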